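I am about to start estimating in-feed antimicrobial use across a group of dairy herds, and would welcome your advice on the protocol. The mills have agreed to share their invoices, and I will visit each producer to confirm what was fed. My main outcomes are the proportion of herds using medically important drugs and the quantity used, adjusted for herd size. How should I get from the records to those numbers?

Add the veterinary practices to your consent forms now, as this could change your answer more than any calculation. They can sell premix straight to farms, leaving no trace at the mill. It is tempting to trust your visits to cover that route, but producers may leave out those very treatments. Your sources could match perfectly and still lack roughly half the herds obtaining medically important drugs.

1. Ask all practices used by each farm for their sales records and prescriptions. Include handwritten prescriptions and any issued earlier that remain valid. On visits, ask, "Did your veterinarian supply anything to mix into feed or milk, even briefly during an outbreak?"

2. Follow every prescription to a mill delivery, a practice sale or no purchase. Search the practice's sales before deciding that nothing was bought.

3. Reverse the search to catch deliveries without prescriptions. A purchase or reported use anywhere puts the herd in your numerator. Unfilled prescriptions get their own list.

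4. Convert to grams with feed (kg) × concentration (mg/kg) ÷ 1000. Estimate unstated feed as animals × days treated × daily intake, assuming 2% of body weight for total dry matter, 2 kg for calf feed, or 15 g of milk replacer powder per kilogram of body weight. Prorate to your study window and divide by cow-years.

5. Make sure durations describe treatment and not just how long the prescription was valid. Clarify whether head counts are animals present or animals raised yearly, and get missing numbers from producers.

6. Examine agreement with Lin's concordance coefficient and Bland–Altman plots, separately for medically important drugs. Overall totals are mostly ionophores and may look similar whichever source you use.

"Roughly half" comes from sparse regional evidence and is no correction factor. Your own counts with and without veterinary records will show the local gap, which should vanish if only mills supply these products. If practices decline, present your proportion as a minimum and say why. In either case, acknowledge that buying a drug does not prove it was fed.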